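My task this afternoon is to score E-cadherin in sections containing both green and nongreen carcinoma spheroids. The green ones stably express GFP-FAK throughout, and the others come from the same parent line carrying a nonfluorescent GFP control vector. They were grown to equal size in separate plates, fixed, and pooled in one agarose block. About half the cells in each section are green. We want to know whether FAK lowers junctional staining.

Can I use the nongreen cells as my reference? That goes wrong when they have lived alongside expressers, because shared junctions or medium can change them enough to flip the apparent effect. Here the two populations met only after fixation, so the nongreen spheroids already are a separate control culture. I will go ahead with the ordinary comparison within each section, subtracting nongreen from green junctional intensity at matching positions under the same imaging settings. Then I will summarize that difference for each independent preparation.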